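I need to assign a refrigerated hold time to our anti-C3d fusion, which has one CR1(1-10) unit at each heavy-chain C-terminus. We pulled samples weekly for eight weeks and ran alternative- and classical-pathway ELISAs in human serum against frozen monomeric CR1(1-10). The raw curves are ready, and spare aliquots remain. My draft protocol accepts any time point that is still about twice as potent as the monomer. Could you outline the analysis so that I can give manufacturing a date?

Change the acceptance rule before choosing a date. Intact material of this design should be about 6-12 times as potent as monomer in the alternative pathway, but only about twice as potent in the classical. The extra activity probably comes from both units gripping neighboring C3b molecules. Clipping can remove that advantage while leaving the released units active, so a badly degraded sample could meet your draft rule.

1. Refit every time point using molar concentrations of whole protein. Require both plateaus, a same-plate reference and identical handling of serum dilution.
2. Divide the monomer IC50 by the fusion IC50 to obtain R, keeping a separate series for each pathway.
3. Examine time zero. Without lot history, use 4-15 as the alternative window and 1-3 as the classical window. Starting material outside either needs investigation before it can support a hold time.
4. Plot log R against storage time. An alternative ratio falling toward 1-3 points to lost bivalency, however steady the classical result. Check those aliquots for clipping by SDS-PAGE or mass spectrometry.
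5. If both ratios are low, check for overestimated concentration or general inactivation. If either exceeds its window, examine the reference, the concentration and aggregation.
6. Confirm the deciding time points by hemolysis. Test C3d binding separately, since high potency does not establish targeting.
7. Set the hold time within the period during which both pathways continuously pass and the protein remains intact, leaving a margin for uncertainty in the trend.

The starting windows are judgments, and the 6-12 range describes related constructs and assays without telling you how your lots vary. Once you have independent runs of verified lots, replace each window with the mean of log R plus or minus three standard deviations, and revisit the date. If the proposed mechanism matters to your report, compare a single-CR1 fusion with an untargeted bivalent Fc fusion.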